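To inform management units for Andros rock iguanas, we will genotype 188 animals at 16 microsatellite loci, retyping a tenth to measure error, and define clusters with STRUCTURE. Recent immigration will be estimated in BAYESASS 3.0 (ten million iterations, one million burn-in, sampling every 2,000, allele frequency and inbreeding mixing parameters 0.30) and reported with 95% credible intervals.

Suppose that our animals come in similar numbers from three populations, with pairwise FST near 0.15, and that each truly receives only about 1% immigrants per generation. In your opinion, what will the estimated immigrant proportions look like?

Poor mixing is the first consideration, since BAYESASS chains can stick near the lower limit of two-thirds residents. This mainly happens when differentiation is weak or migration is high. With FST near 0.15, 16 microsatellites and about 63 animals per population, residents and immigrants should be readily distinguished. Ten million iterations should suffice, and agreement between different seeds would confirm it.

The second consideration is the prior, which matters when immigrants are scarce. The model counts immigrants and their offspring, together about 3% of each sample, or roughly two animals. With clear assignments, the posterior mean from each source is roughly (k + 1)/(3 × 66), where k is the number of such animals from that source. Finding none therefore gives about 0.5%, and finding one gives about 1%. This inflation is noticeable relative to the true rate, but far too small to make isolated populations look well connected.

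The estimates should therefore correctly show little immigration, at roughly 0.5–2% per source and 1–3% in total per population, leaving about 97–99% residents. Pairwise credible intervals should mostly run from near zero to a few percent and cover the truth. The point estimates will tend to be slightly high, so small differences between directions should not be interpreted.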